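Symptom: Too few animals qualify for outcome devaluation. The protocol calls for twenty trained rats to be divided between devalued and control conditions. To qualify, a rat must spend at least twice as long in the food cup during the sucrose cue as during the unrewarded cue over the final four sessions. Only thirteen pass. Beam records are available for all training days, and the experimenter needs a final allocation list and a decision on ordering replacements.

Action: Reassess all twenty before replacing any. A duration criterion selects rats that sit and wait. Others may know the cues equally well but express this through quick arrival or many short pokes, so the devaluation test would end up describing only one response style.

For each trial, tabulate poke count, percentage of the cue spent in the cup, and cue length minus latency. Empty trials get zeros, and trials starting with the head inside need a fixed latency rule. Plot each measure by cue for every rat.

Supplement these plots with an individual composite. Using the same four sessions for everyone, convert each measure to z-scores within each rat, with both cues together. Fit principal components to that rat alone, keep the first, and point it toward stronger approach. Compare its means for the two cues.

Exclude a rat as a nonlearner only if none of the measures shows discrimination. The composite's false-positive rate is untested, so check that any separation recurs across days. Settle the list before devaluation, balance conditions on training performance, and report all three raw measures with the composite.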